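Reading hastily, I'd call a fibre mild because few immune cells wash out of lungs exposed to it. Yet with long mineral fibres, sections of unwashed lung can show severe damage. The cells may simply be stuck in congested tissue.

I could similarly overestimate how completely HIV envelope trimers carry their sugars by examining only those an antibody captures. Purifying by tag and size reveals more empty sites, possibly because the antibody misses imperfectly folded molecules. Both errors come from letting the easily recovered part speak for everything.

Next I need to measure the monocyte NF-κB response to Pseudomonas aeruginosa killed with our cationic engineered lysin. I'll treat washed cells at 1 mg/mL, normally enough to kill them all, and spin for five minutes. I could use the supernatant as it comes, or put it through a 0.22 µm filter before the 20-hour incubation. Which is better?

Filtrate would be my lung wash or antibody eluate, with supernatant as the less selective view. If lysin aggregates the stimulatory molecules, they will stay on the membrane, and I'll mistake an inflammatory preparation for a bland one. That mechanism is unconfirmed, but with one such enzyme the entire response disappears on filtering.

I'll take the supernatant unfiltered. Its sterility must come from a plate: 100 µL, lysin neutralized, no colonies after at least a night at 37°C. I'll filter a matched aliquot solely to see how much activity my own preparation loses.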